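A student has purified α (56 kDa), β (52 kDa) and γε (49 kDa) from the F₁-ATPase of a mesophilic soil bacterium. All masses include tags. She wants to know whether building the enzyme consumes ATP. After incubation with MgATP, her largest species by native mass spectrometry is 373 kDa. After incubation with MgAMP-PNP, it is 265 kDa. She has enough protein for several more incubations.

**1. What would most people try first, and why does it fall short?**

They would take AMP-PNP as representing binding without hydrolysis and conclude that assembly consumes ATP. However, adding the third αβ pair appears sensitive to small changes at the nucleotide site. AMP-PNP can fail where ADP and ATPγS give complete rings.

**2. Which complexes does she have?**

The ladder is M(n) = 49 + n(56 + 52), giving 157, 265 and 373 kDa. ATP therefore gave α₃β₃γε, while AMP-PNP gave α₂β₂γε. The missing ring either never closed or was too fragile to detect.

**3. What should she do next?**

She should compare ATP, ADP, ATPγS, AMP-PNP and no nucleotide in parallel, since findings vary between laboratories and need checking for her enzyme. She should incubate α, β and γε at 3:3:1 with 2 mM each of nucleotide and MgCl₂ for one hour at 4 °C. Both additives belong in the ammonium acetate measurement buffer, and instrument settings must match throughout. Size-exclusion chromatography can cross-check absent species. A 373 kDa complex with ADP would show that assembly needs no ATP hydrolysis.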